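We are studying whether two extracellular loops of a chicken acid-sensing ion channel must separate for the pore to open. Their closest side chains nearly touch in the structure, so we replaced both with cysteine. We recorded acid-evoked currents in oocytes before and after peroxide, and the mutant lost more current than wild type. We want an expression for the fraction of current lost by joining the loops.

The usual estimate, 1 − R_double/R_wildtype, where R is blocker-sensitive current after treatment divided by before, can overstate linking. Peroxide can also inhibit through an unpaired cysteine, which DTT fails to reverse.

Let w, a, b and L be the fractions surviving background effects, each cysteine's side reaction and linking. Assuming independence, wild type gives w, the single mutants wa and wb, and the double approximately wabL. Therefore:

1 − L ≈ 1 − R_double × R_wildtype/(R_single1 × R_single2).

Preferably, bring w, a and b near one by substituting 1 µM copper sulfate for about 40 seconds. That recipe rests on one ENaC pair, so verify that it spares your three controls.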